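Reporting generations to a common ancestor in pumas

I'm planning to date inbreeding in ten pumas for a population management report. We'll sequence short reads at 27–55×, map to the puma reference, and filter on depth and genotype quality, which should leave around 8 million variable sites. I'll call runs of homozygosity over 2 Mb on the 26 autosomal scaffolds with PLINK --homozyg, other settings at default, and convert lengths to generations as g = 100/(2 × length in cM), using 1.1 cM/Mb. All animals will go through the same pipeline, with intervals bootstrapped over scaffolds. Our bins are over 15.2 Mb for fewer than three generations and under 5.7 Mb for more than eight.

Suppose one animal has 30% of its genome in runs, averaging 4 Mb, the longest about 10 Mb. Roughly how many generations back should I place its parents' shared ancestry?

Don't assign a date from these calls yet. The formula gives about 11 generations, since 4 Mb is 4.4 cM, but the parents could be much closer relatives because your settings are likely to break long runs into pieces.

PLINK's defaults suit SNP arrays. They use 50-SNP windows and allow one heterozygous call per window. With 8 million sites across roughly 2.4 Gb, a window spans only about 15 kb. Small clusters of false heterozygotes from collapsed repeats or mismapped reads often survive depth and quality filters, and each can end a run. A true 30 Mb tract, suggesting one or two generations, could appear as several 4 Mb pieces and land in your oldest bin. Using one pipeline for every animal and bootstrapping won't remove that bias.

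Having 30% of the genome in runs could reflect either prolonged small population size or close inbreeding, as offspring of full siblings average 25%. Those call for different management, and fragmented lengths can't distinguish them.

Plot heterozygosity along each scaffold and see whether neighbouring runs are separated by narrow spikes or by sustained stretches of normal diversity. Mask poorly mapping regions, then call runs again with an error-tolerant model such as bcftools roh. A male's non-pseudoautosomal X gives a useful estimate of the false heterozygote rate. Report shared ancestry more than eight generations back only if the runs stay short after that.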